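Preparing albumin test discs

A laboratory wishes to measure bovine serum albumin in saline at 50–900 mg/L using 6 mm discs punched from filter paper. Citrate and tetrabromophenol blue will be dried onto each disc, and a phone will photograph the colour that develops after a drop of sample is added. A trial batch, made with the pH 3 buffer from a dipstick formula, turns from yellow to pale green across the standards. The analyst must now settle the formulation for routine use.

Move the citrate to pH 4. Dipstick acidity keeps the blank yellow, but on paper one unit higher can make the calibration two to three times steeper. Dry 100–250 mM citrate and 5–10 mM dye separately. Because the gain is approximate, calibrate at pH 3, 4 and 5 in triplicate in one session, reading the red channel after 15 minutes. Choose by slope, linear range and detection limit, even if the best blank is tinted. Then test weaker citrate, since excess buffer flattens the response, and recheck pH after large changes.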